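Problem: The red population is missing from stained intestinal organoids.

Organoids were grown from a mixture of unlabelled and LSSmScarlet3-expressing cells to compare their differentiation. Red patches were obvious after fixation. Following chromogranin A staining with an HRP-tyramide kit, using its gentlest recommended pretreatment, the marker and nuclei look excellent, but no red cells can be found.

The telling detail is the kit's pretreatment, which is usually a peroxide block. Even 0.3% H₂O₂ for 15 minutes at room temperature can abolish LSSmScarlet3 fluorescence, despite the protein's reputation for chemical stability. Choosing the weakest standard block therefore offers no assurance. Stain fresh samples without it, using a far-red fluorescent secondary in place of HRP and tyramide. No safe peroxide dose is established, so verify the revised procedure by imaging the same cells before and after at identical settings, beside a buffer-only sample, and confirming that dim cells remain countable.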